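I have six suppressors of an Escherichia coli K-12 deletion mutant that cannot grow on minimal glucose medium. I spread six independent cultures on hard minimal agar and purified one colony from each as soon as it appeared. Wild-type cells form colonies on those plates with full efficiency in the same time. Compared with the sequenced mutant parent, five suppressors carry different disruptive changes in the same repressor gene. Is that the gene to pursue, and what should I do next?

Yes, pursue the repressor. Recurrence can mislead when the selection also rewards improvement in normal cells. At an edge advancing through soft agar for days, for example, faster spreaders can take over even in wild type, so a repeatedly mutated gene may have nothing to do with the original defect. That situation calls for sequencing wild type taken through the same selection.

Your wild type, however, plates with full efficiency, and you picked colonies as soon as they formed. A normal cell already passes that test, with no prolonged race to enrich better variants. Sequencing wild-type colonies from these plates would add little, and five independent hits can be read in the usual way.

Confirm the variants and check coverage for large deletions, especially in the sixth isolate. Also inspect that isolate for changes in the repressor's binding sites or target genes. Then rebuild one allele in the unselected mutant and test growth on minimal glucose. If loss of repression is responsible, supplying an intact repressor gene should bring the growth defect back.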